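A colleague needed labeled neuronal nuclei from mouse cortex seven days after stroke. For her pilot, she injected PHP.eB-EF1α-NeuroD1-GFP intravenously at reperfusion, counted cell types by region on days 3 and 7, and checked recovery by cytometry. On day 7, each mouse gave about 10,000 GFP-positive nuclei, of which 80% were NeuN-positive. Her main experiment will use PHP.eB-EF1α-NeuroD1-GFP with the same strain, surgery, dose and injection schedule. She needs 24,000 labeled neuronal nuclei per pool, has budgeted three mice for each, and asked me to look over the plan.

Her calculation is sound. A pilot can mislead when a reporter-only vector stands in for the therapy, or when healthy animals stand in for injured ones. Intravenous PHP.eB reaches the brain through endothelium, which both stroke and cargo can alter, so a shared capsid and promoter do not guarantee a shared expression pattern.

I therefore checked what she had injected, and into which animals. Her pilot vector already carried NeuroD1, and it went into mice with the same stroke, by the same route, at the same dose and time. Whatever the cargo and injury do to the mix of labeled cells is already included in her counts. She also measured recovery on the day she intends to harvest. Another mapping experiment is unnecessary for this decision.

The usual arithmetic applies. Each mouse supplies 10,000 × 0.80 = 8,000 labeled neuronal nuclei, and 24,000 divided by 8,000 gives three mice per pool. I told her to go ahead, with the lab's normal allowance for surgical losses and variable preparations.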